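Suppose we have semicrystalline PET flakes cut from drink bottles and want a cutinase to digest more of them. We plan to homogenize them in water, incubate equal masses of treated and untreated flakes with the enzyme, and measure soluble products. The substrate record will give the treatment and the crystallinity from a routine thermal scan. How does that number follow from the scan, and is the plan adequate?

Start with what happens to a gram of PET as it warms in a differential scanning calorimeter. The first heating is the relevant one, because melting removes the sample's processing history.

At the glass transition, mobile amorphous chains gain freedom of movement and the heat capacity steps up by ΔCp. Crystals and rigid amorphous material add nothing to this step. Fully amorphous PET gives 0.405 J/(g·K), so on an instrument calibrated for heat capacity the mobile fraction is MAF = ΔCp/(0.405 J/(g·K)).

On further warming, some chains may crystallize and release heat, ΔHcc. Finally, all the crystals melt and absorb ΔHm. Subtracting the contribution of crystals formed during the scan leaves that of the crystals originally present. Since fully crystalline PET takes 140 J/g to melt, crystallinity is Xc = (ΔHm − |ΔHcc|)/(140 J/g).

The fractions must sum to one, so the rigid amorphous fraction is RAF = 1 − Xc − MAF. It follows that material can pass from MAF to RAF while Xc stays fixed. This happens when amorphous film is homogenized in water for a long time, and there a crystallinity check misses a real change.

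Our starting material, however, is semicrystalline bottle PET. Its fractions shift little during wet homogenization, and its degradation improves, although it stays below that of homogenized amorphous packaging. The treatment does what we want, and the routine record is adequate for this purpose.

We therefore homogenize the flakes in water, dry a portion and record its first heating. We integrate the melting peak and any cold-crystallization peak per gram, calculate Xc, and note it with the treatment conditions. Then we digest equal masses of treated and untreated flakes side by side and compare product release before it plateaus, going ahead with the preparation just as planned.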